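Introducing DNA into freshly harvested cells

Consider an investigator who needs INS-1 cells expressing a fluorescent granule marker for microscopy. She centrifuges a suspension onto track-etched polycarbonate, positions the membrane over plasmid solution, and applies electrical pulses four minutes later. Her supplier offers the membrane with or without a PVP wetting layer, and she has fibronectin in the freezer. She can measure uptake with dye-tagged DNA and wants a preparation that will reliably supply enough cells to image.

All three available surfaces are likely to disappoint her. Centrifugal force determines where a cell lands, whereas surface chemistry appears to determine whether it seals over the pores in time. Fibronectin serves well when cells have hours to attach, but limited evidence suggests that it offers little within minutes.

The effective preparation is a film of alumina, about 12 nm thick, grown by atomic layer deposition at 90 °C on a membrane with 200 nm pores and about 0.6% porosity. Delivery rises dramatically. Although the film narrows the pores, narrowing does not account for the gain, which persists with wider coated pores.

She should deposit about 2,700 cells/mm² at 200g for one minute and compare her candidates with alumina under identical pulses, preserving the four-minute interval. Tagged DNA is measured immediately. Expression and absolute cell number are measured 48 hours after reseeding a known quantity, with untreated and plasmid-free pulsed controls. This pilot is necessary because efficiencies must be established locally, and the adhesion mechanism remains an inference.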